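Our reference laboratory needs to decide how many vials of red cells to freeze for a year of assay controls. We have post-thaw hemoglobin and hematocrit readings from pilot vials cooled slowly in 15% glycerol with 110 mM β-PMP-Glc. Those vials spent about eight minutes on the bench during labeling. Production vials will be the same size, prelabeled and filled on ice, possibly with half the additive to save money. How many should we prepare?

If each vial holds C cells and you need T intact, prepare T/(C × f) vials, where f is the surviving fraction. Write f = g + d, the glycerol baseline plus the additive's effect. Preincubation barely changes g, but d can swing from roughly +0.15 after 5–10 room-temperature minutes to −0.15 on ice. With g near 0.35, cold filling therefore more than doubles the vials required. Halving the dose can also make d negative. Keep 110 mM and the eight warm minutes. These estimates have limited support, so measure f in a trial production batch before committing.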